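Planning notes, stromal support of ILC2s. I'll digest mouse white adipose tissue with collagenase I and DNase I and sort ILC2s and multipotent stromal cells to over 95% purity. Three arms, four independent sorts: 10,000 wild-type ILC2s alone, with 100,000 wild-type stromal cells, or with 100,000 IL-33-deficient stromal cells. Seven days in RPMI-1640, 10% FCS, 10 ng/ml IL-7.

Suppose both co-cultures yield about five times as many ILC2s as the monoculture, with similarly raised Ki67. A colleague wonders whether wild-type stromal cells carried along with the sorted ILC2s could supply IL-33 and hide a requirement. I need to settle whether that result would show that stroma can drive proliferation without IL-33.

Yes, that result would show that stroma can drive ILC2 proliferation without supplying IL-33 under these conditions. Carry-over is too small to be a credible explanation.

At over 95% purity, 10,000 sorted ILC2s bring fewer than 500 other cells. Even if every one were stromal, the deficient co-culture would start with at most one two-hundredth as many wild-type stromal cells as the wild-type co-culture. The real number is probably much lower, since many sort contaminants will be other leukocytes. They could divide during the week, but they have no obvious advantage over the 100,000 deficient cells around them and should remain a tiny fraction.

The monoculture also receives the same contaminants from the same sort. Whatever they can do by themselves is already included in the baseline against which the fivefold increase is measured.

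To hide a requirement, their trace of IL-33 would have to cooperate with another stromal signal and be so close to saturating that roughly 200 times more producing cells added nothing. That is a stretch, particularly for a nuclear cytokine released mainly on cell damage. If the response depended on IL-33, I would expect the deficient arm to fall well short.

Similar yields across four sorts, together with raised Ki67, would support increased division beyond any survival benefit. I'll keep the three arms as planned and conclude that, with IL-7 present, stromal IL-33 is dispensable for this expansion.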